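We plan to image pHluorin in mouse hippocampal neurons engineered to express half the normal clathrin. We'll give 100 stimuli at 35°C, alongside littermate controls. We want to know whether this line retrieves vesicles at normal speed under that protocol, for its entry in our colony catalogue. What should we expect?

**Best answer:** This resembles a classic trap, in which a process gets by on so little protein that a shortage goes unseen. Yeast, likewise, can grow on amounts of spliced product that barely register on a blot.

Retrieval can continue with a quarter of normal clathrin, when transferrin uptake is largely lost, yet fail at an eighth, even at body temperature. Results vary among labs, so anyone claiming independence should check both processes across measured clathrin levels.

But you are asking how this particular line performs. If spare clathrin keeps retrieval fast, then "normal speed" is the correct entry. Expect little or no slowing. Run the comparison as planned, and report initial decay slopes for both genotypes under your stated conditions.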